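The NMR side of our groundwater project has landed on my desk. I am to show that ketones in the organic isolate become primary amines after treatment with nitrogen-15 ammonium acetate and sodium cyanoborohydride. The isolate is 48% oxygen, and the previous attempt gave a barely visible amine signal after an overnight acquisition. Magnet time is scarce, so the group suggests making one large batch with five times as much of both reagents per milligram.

Before spending that much isotope, I need to know whether the last batch was underdosed or overdosed. Both give weak labeling. Beyond the optimum, the nitrogen recovered in the extract falls along with the mass spectral signal, so switching to NMR should not spare me. This rests on limited evidence, which makes a small pilot worthwhile.

Each 2 mg aliquot has 2 × 0.48 / 16 = 0.06 mmol of oxygen. Using cheap unlabeled salt, I will center the pilot on 0.60 mmol of ammonium and 0.12 mmol of hydride, with further vials at a fifth and five times those amounts, plus replicate untreated controls. They get 48 hours in 1 mL of dry methanol under argon, with the hydride added half an hour late. I will evaporate, acidify to pH 2 under the hood because of hydrogen cyanide, and extract.

Whichever dose leads in both extracted nitrogen and nitrogen-containing ion signal gets scaled up proportionally with nitrogen-15. For more amine, I will allow a week and start with extra isolate to cover the poorer carbon recovery.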